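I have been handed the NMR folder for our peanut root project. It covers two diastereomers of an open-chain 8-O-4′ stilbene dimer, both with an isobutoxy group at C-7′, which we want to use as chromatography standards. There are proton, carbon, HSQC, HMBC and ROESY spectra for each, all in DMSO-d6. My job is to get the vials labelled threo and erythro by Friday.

What will actually separate these two? I cannot count on J(7′,8′), because in DMSO-d6 both isomers of such dimers give practically the same coupling. Having ethers does not rescue me, and ROE correlations fail too. Rotation about C-7′–C-8′ probably averages the conformers, although that is unproven.

So I need the carbon shifts, recorded under identical conditions and good to a few tenths of a ppm. I will locate C-7′ and C-8′ by HSQC and HMBC, since C-7′ is the more downfield of the two in ethers, the reverse of the alcohols. The isomer with both carbons about 0.5–1 ppm higher is provisionally threo. I expect C-7′ and C-8′ near 84.5 and 82.7 ppm for threo, and near 83.8 and 81.8 ppm for erythro. Any published values I consult must also come from DMSO-d6.

Then I will rerun both in acetone-d6 and see whether the downfield isomer has the larger H-8′ splitting. That check is untested for ethers, so I should ask whether we also have the alcohol pair. If the criteria conflict, my labels will say "tentative".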